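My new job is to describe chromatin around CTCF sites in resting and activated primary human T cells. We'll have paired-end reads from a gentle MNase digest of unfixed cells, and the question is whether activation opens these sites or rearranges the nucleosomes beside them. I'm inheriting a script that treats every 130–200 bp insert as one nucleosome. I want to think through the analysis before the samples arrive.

The script equates length with identity, which is shaky directly over CTCF motifs. Fragments of about 122–137 bp can collect there, and some would pass. I only know those sizes for an iPSC line and its neural progenitors, so T cells need their own plot of insert length against distance to the motif. That comes first, in both states.

If a central group intrudes, I'll try 162–188 bp for the neighboring arrays, deliberately skipping 147 bp, and tune the limits until the arrays are distinct from the center. The shorter group gets a second profile.

I must be careful with the word "open". A hole in my long-insert profile could contain fragile nucleosomes that I filtered away. Nor can I call the short inserts CTCF, given that the evidence points different ways in different labs. I'd need H3 ChIP from gentle and harder digests, and CTCF ChIP from resting and activated cells.

Without an intruding group, the script stays. With one, I'll report array positions and save conclusions about opening for after ChIP.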